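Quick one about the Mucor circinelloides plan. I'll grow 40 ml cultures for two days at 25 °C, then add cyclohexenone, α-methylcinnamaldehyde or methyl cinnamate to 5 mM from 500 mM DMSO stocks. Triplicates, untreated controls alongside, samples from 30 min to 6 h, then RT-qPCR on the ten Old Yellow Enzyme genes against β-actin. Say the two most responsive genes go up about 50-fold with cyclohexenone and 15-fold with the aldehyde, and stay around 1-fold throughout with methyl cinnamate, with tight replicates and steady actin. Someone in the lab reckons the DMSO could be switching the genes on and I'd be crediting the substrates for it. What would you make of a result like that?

I'd take that as real induction by cyclohexenone and the aldehyde. DMSO doesn't explain it, and your methyl cinnamate cultures are what tell you so.

Going from 500 mM to 5 mM is a hundredfold dilution, so every treated flask gets 0.4 ml of stock and ends up at about 1% DMSO. It's a fair thing to ask about, since your untreated controls have none. But if 1% DMSO switched those genes on, they would also rise with methyl cinnamate, and they stay at about 1-fold from 30 minutes to 6 hours. For the solvent to be responsible, methyl cinnamate would have to cancel its effect almost exactly, for both genes, at every time point, which is far-fetched. The same amount of solvent also wouldn't account for 50-fold in one treatment and 15-fold in another. With tight replicates and steady actin, those changes are well beyond qPCR noise or reference drift.

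The pattern makes chemical sense too. An enone and an enal are more reactive electrophiles than a conjugated ester, and are generally better Old Yellow Enzyme substrates, so they are the ones you'd expect to provoke a response.

You can report that, at 5 mM, these two genes are strongly induced by cyclohexenone, less strongly by α-methylcinnamaldehyde and not detectably by methyl cinnamate, noting that all three treatments contained the same 1% DMSO.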